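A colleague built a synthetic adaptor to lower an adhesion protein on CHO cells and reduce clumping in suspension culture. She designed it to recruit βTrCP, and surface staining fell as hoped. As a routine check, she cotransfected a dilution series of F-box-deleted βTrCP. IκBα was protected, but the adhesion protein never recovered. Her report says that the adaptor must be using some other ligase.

This pattern can come from a construct that blocks some βTrCP-dependent events while sparing others at all doses tried, possibly because lysosomal routing continues. The explanation is unsettled, but her conclusion is premature. She should knock out both hamster paralogs, reintroduce each individually, and see whether downregulation is lost and regained. One paralog may dominate, as βTrCP2 does for HIV-1 Vpu. She should also test a docking-site mutant beside her original adaptor throughout. Their difference should close in the knockout, although it may persist if the mutation disturbs binding to additional proteins.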